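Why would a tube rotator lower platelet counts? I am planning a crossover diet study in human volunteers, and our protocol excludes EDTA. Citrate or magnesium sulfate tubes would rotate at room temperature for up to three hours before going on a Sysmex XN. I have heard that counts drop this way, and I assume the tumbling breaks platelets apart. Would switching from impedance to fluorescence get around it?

These low counts arise when platelets stick together in the moving tube, leaving fewer separate ones to count. After three hours of slow rotation, citrate and magnesium sulfate both read about 30% low, by fluorescence as well as impedance. EDTA counts barely change with the same tumbling.

Clumping is the known cause of that loss, so you need not invoke breakage. The explanation for the earliest part is less secure. Rotated citrate is down about 10% within fifteen minutes, and aggregates too tiny to be scored on a smear might account for that.

Changing channels will not help unless you also stop the motion. Left upright for three hours, magnesium sulfate loses almost nothing, while citrate still loses about 15%. Citrate therefore needs immediate counting, followed by multiplication by 1.1 for dilution. If an agitated tube reads low, report its handling and repeat on a fresh, promptly counted sample, as the loss is too variable to correct.

For every visit in your study, stand magnesium sulfate tubes in a rack and invert only at collection and just before counting. Use fluorescence, since impedance reads about 10% below EDTA even when these tubes are fresh.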